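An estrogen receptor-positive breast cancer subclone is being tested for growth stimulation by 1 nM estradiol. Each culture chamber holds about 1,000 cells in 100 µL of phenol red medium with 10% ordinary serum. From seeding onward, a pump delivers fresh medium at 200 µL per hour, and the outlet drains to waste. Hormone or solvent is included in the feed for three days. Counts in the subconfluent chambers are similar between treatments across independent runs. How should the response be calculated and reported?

The outlet drains to waste, so medium passes over these cells only once. That matters because, in static wells, secreted factors can accumulate and hide estradiol stimulation, which calls for sparse seeding and complete daily medium replacement.

Suppose N cells each secrete a factor at rate q into a well-mixed volume V, with flow F. Its concentration C follows dC/dt = qN/V − FC/V.

Without flow, and holding N constant for simplicity, C = qNt/V. Concentration climbs with cell number and time, and adding hormone removes none of it. A daily change caps t at 24 hours.

With flow, C levels off at qN/F, the amount a static well would reach in V/F. Here that is 100/200 hours, or 30 minutes. The concentration is therefore about one-fiftieth of the peak allowed by daily changes. These sparse cultures have no opportunity to build up conditioned medium, and manual changes would add nothing.

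Proceed with the ordinary analysis. Divide the treated count by the vehicle count within each run, and report the mean ratio with its confidence interval. The subclone shows no detectable stimulation under these conditions.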